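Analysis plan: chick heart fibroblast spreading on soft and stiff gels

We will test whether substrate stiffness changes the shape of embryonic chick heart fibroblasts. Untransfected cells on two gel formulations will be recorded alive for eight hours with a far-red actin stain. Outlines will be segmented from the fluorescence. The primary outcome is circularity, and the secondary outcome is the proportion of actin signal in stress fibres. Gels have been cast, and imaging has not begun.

Both outcomes depend on actin turnover in cells that will spend about ten hours in an actin-binding dye. That argues against SiR-actin, which stabilises filaments and overemphasises stress fibres. It can make HeLa cells bleb and form aggregates after six hours at just 100 nM, and verapamil can hasten the blebbing. A dye effect could thus be mistaken for a response to stiffness.

Cultures will instead receive the lower-affinity SiR-XActin at 0.5–1 µM, two hours before recording, at 37°C. We will use no verapamil and no wash, and all replacement medium will contain probe.

Because the evidence is the developers' own and may not transfer to chick cells, a ten-hour pilot on both gels will set the dose as the lowest that outlines most cells. Circularity, calculated as 4π × area / perimeter², and bleb frequency will be compared with solvent-only cultures in transmitted light. Fluorescence will be screened for aggregates and fibre thickening. If staining alters these features, we will revise the labelling before testing stiffness.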